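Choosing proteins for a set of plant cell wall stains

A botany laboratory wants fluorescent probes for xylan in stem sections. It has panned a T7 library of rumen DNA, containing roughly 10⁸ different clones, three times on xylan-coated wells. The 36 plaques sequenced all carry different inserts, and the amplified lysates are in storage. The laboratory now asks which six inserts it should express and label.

None should be chosen yet, because these inserts are probably background. Net enrichment on glycan-coated wells can be just 15-fold per round, so a binder starting at 10⁻⁸ reaches only 10⁻⁸ × 15³, or about 0.003%, after three. It needs six or more rounds to approach 10%. Resume from the stored third lysate, continue through round eight, and pick plaques again. Express the inserts that recur, and confirm xylan binding before labeling them. The 15-fold figure is provisional, and tracking a known binder spiked into empty phage will give a local value.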